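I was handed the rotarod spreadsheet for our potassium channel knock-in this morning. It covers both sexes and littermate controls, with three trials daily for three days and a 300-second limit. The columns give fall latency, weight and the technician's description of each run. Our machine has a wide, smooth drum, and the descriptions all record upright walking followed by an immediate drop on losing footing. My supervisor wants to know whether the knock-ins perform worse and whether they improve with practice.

These numbers come from a mouse matching its steps to a drum that keeps speeding up, with the clock stopping when it lands. On a rod it can grasp, a mouse may also hang on and ride around after losing pace. The latency then includes both walking and holding on, and a difference in grip or willingness can look like a difference in coordination. With runs like that, I would want the first full rotation timed, the rotations counted and the clock left going until the fall.

Here, though, every run is described, and every one goes directly from walking to dropping. No mouse rode around the drum. Walking time and fall time are the same number, so I have nothing to separate and no reason to rescore. I will use the ordinary analysis.

1. I will match animal IDs to genotype and sex, look for missing or duplicated entries, and confirm that all latencies lie within the limit.
2. I will plot each mouse's latency across its nine trials, along with the group means.
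3. I will fit a mixed model with genotype, sex, trial and their interactions, including a random effect for mouse, and inspect the residuals. My sample size is the number of animals.
4. I will report the overall genotype difference in seconds with a 95% confidence interval.
5. I will compare body weights. If they differ, I will show the estimate with and without adjustment for weight.
6. I will assess learning from improvement across trials, using the genotype-by-trial interaction to compare the groups. A line can start lower and still learn just as quickly.

If the knock-ins fall sooner, I will write that they lose pace at lower speeds, consistent with impaired coordination. If they do not, the interval will tell me how large a deficit we can rule out.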